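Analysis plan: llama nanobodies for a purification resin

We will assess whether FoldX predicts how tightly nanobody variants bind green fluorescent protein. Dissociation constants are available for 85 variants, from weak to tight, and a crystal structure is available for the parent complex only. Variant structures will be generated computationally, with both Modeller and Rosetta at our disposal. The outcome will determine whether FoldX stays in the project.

FoldX will be judged on structures from both programs. Rosetta roughly doubles its correlation with affinity relative to Modeller for antibody VRC01 variants on two related antigens. That is not established for nanobodies, but a similar gap could cost us a useful score.

Reserving twenty variants, we will average ten identically prepared models per variant per program, or twenty if correlation keeps improving. We will correlate the averages with RT ln Kd and bootstrap the difference over variants. An ambiguous interval will require more variants, and a clearly small difference will favor the cheaper program. A clear gap will select a program and score jointly, for confirmation on the reserve.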